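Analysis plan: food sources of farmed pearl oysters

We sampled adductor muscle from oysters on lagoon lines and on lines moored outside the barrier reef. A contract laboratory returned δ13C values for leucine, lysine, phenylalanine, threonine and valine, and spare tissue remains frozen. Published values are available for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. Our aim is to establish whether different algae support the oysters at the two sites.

We will obtain isoleucine (Ile) values before assigning any oyster to a source. Simply using the five shared amino acids is likely to leave diatoms overlapping prasinophytes, so oysters relying on different algae could look alike. The identity of the missing measurement matters: with Ile present and lysine absent, all four groups remain distinguishable.

Because that expectation rests on one culture library, we will test it on our references. We will fit linear discriminant analysis twice, with and without Ile. For each fit, we will subtract from every value its sample's mean across that panel, then drop one redundant centred column. We will compare leave-one-out confusion matrices for every pair of groups, since respectable overall accuracy can conceal one collapsed pair.

Oysters will be centred over exactly the panel used for training. If Ile cannot be recovered and the pair merges, we will report "diatoms or prasinophytes" and state that a shift between them was untestable. Oysters far from every cluster will be flagged, and assignments will be described as resemblance rather than dietary shares.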